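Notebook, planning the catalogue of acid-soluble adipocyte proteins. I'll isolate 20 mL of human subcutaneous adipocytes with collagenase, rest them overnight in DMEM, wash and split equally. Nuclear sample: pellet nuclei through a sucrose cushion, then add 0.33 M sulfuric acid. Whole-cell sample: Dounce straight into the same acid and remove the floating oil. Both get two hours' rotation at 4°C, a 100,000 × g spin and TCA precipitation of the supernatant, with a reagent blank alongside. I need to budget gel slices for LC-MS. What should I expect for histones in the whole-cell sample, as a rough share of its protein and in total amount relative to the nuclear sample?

My instinct is that purified nuclei give plenty of clean histone while whole cells bury it under cytoplasmic protein, but I should put numbers on that. At roughly half a nanoliter per adipocyte, each 10 mL portion holds at most about twenty million cells. Histone mass roughly equals DNA mass, around 6 pg per cell, so the ceiling is on the order of 100 micrograms per sample.

How much competes with it? Nearly all that volume is triglyceride, with only a thin rim of cytoplasm. Nonhistone protein still greatly outweighs histone, but 0.33 M sulfuric acid precipitates most of it, and the ultracentrifuge clears the aggregates and membranes. What stays dissolved is mostly small or basic: histones, some ribosomal proteins, HMG proteins and perhaps some of the abundant FABP4. The acid therefore does much of the purification by itself. Albumin carried over from isolation could add a band, but the overnight rest and washing should keep it modest.

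Could the oil steal histones? Highly protonated proteins have little reason to enter triglyceride, and the cells contribute too little water to dilute the acid much. I expect only minor loss at the interface.

The nuclear route is where fat really matters. Each nucleus is flattened against a huge buoyant droplet, and any that stays attached or gets trapped in the fat cake rises instead of pelleting. More will be lost through the cushion and in handling a tiny pellet. Both halves start with the same histone content, but only this one requires nuclei to come free and sink before extraction. It could easily lose half.

I'll expect histones to make up around half or more of the whole-cell extract, with a total amount exceeding the nuclear sample's, perhaps twofold. I'm fairly sure of the direction and less sure of the share, since FABP4 solubility could pull it down. I'll budget equal slice numbers for both lanes, cutting finely across 11 to 18 kDa so that core histones don't swamp their neighbors.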